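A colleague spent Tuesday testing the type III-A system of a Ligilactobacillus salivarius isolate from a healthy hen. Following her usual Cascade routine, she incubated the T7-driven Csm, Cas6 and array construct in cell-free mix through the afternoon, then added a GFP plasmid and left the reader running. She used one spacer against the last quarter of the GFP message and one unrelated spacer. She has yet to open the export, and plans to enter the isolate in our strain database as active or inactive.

This plate cannot justify an entry of "inactive," whatever it shows. The main problem is the afternoon incubation. Cascade benefits from being made ahead of its target, yet Csm treated that way can lose all visible repression. The spacer is a second problem, since a competent complex may leave GFP untouched when aimed so far downstream. I recommend the following repeat.

1. Change the schedule before troubleshooting the construct. The reporter must be present from the moment expression starts.
2. Build several spacers complementary to the start of the message, retaining the existing one for comparison. Exclude targets whose flanks can pair with the repeat-derived crRNA tag, as this blocks Cas10 activation.
3. Keep the unrelated spacer as the nontargeting control. Add a template-strand spacer and a blank containing only mix.
4. In one sitting, assemble 12 µL reactions with the Csm construct at 1 nM, GFP plasmid at 0.5 nM, T7 polymerase plasmid at 0.2 nM and IPTG at 0.5 mM.
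5. Pipette duplicate 5 µL wells and record without delay for 16 hours at 29°C.
6. Express each final reading as (targeting − blank)/(nontargeting − blank). Perform the experiment independently three times and compare conditions with Welch's t-test. A template-strand value close to one supports RNA specificity.

If repression is absent, she should enter "inconclusive" and try further early sites. Expressing a mature crRNA would sidestep Cas6 processing, although it is not known to improve matters.

The guide preferences are tentative, and little is known about shorter incubations or replenished mix. If she wants her old routine back, she should first run a successful spacer under both schedules, normalizing each to its own nontargeting reaction.

A positive entry should read "represses a cell-free reporter." The assay cannot separate RNA cleavage from DNA cleavage by Cas10, and activity in the isolate itself needs its own test.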